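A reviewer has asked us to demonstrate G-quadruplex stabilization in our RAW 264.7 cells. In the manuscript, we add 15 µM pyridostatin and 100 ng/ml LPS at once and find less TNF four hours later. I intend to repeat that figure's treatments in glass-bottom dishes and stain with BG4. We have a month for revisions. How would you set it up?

Add two dishes without LPS, one with vehicle and one with 15 µM pyridostatin for four hours, and base your reply on them. Simultaneous LPS can wipe out the BG4 increase while the drug continues to inhibit cytokines. Repeating only the figure's treatments could hand your reviewer a false negative.

First confirm that your cells survive the combination, since LPS can make pyridostatin more toxic. Then quantify BG4 nucleus by nucleus, average each dish, and divide drug by vehicle. Do this on three independent occasions, and look for a ratio above one each time.

Carry your original two treatments along as well. The interaction has been characterized in just one macrophage line, so yours may differ.

Should the reviewer insist on stimulated cells, pretreat with drug or vehicle for four hours, add LPS, and measure both BG4 and TNF. Otherwise, state that your working dose stabilizes G-quadruplexes in resting cells, if the ratios bear that out, without claiming that this proves the mechanism of TNF suppression.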